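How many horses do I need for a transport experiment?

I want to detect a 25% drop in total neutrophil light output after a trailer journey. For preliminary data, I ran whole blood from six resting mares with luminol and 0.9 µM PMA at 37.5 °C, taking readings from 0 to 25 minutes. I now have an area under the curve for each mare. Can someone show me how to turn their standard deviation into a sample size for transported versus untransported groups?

You need new preliminary curves first, because those areas probably miss most of the response. Under your conditions, equine blood glows brightest roughly 50–60 minutes after stimulation, although several other mammals get there in 10–15. Your standard deviation therefore partly describes how quickly each mare's signal gets going, and it cannot be rescaled into the variability of total output.

Plot your readings and see whether they are still climbing at minute 25. Then run fresh samples, reading at 5-minute intervals for at least 90 minutes. The timing is not well established for healthy horses, so carry on longer if the curves have not clearly fallen. Divide the readings by the neutrophil count from the same draw and recalculate the areas.

For 80% power at a two-sided 5% level, you need roughly n = 16s²/d² horses per group, where s is the new standard deviation and d is 25% of the new mean. Allow a margin, since six mares estimate s poorly, and keep the same long recording in the transport experiment.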